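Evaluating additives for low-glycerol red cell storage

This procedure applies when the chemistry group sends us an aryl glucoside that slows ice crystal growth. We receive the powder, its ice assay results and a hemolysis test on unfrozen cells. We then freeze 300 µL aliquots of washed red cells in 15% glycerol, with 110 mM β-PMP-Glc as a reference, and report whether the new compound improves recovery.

1. Begin with 10 minutes at room temperature before cooling, staggering tubes to equalize exposure. This matters most. Expect the reference to gain 10–20 percentage points over glycerol this way, but to lose about as much if kept on ice or frozen immediately.
2. Run 0, 5, 10 and 30 minutes at both temperatures with matched glycerol controls. The window rests on one compound, and long exposure can reduce survival.
3. Test higher and lower doses, because halving a helpful concentration can make it harmful.
4. Nucleate at −5°C, hold five minutes and ramp at 1°C/min to −50°C before storing at −80°C. Transferring early favors the control.
5. Thaw at 37°C and report integrity as 100 × [1 − (1 − H) × S/T]. H is fractional hematocrit, and S and T are supernatant and total hemoglobin. Rank conditions by this value, since ice assays and unfrozen hemolysis can miss harm.
6. Measure methemoglobin, because cells can stay intact with oxidized hemoglobin. Passing these checks does not establish fitness for transfusion.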